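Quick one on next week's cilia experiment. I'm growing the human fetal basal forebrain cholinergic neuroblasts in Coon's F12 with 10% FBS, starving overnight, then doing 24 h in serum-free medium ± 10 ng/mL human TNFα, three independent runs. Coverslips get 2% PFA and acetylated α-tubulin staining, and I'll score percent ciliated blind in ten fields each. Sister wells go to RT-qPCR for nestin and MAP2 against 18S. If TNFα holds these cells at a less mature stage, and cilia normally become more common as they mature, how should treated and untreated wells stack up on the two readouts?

Let's put the two arms side by side and ask what differs besides maturation. Both get the same starvation, fixation and staining. Serum withdrawal itself promotes cilia by pushing cells out of cycle, so we expect a raised baseline in both. That would hide a difference if ciliation had already reached its limit overnight and could not be reversed. But ciliation commonly keeps developing over a day or two without serum, so we should have room for the arms to separate.

Next, could TNFα kill starved cells and leave us comparing survivors with an intact population? That error wouldn't cancel. As a rough illustration, to move from 40% to 30% ciliated by death alone, we'd have to lose over a third of the ciliated cells while sparing all the others. Less selective killing would require much greater loss. However, 10 ng/mL for 24 h is an ordinary signalling dose, and most cells tolerate it when protein synthesis and NF-κB survival signalling are intact. We aren't blocking either, so death is unlikely to dominate, and the cell totals from our scored fields would reveal substantial loss.

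Then we have the qPCR denominator. If 18S per cell changed with treatment, it would move nestin and MAP2 in the same direction. It couldn't create opposite changes, and it cancels from the nestin to MAP2 ratio. Ribosomal RNA is also long-lived, so a large shift in one day is unlikely.

On your premise, then, we expect the TNFα wells to have a lower percentage of ciliated cells, higher nestin mRNA and lower MAP2 mRNA than the untreated wells. The differences may be modest after just 24 h, and treated cells need not lose cilia, since the controls may simply gain more. That pattern would be consistent with delayed maturation, though it wouldn't show that the ciliary change causes it.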